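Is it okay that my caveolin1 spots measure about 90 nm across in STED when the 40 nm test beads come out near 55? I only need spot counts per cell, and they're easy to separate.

Yes, that's fine, and about 90 nm is what I'd expect. Caveolae are roughly 60 to 80 nm across, and primary and secondary antibodies, if you use them, add around 10 to 20 nm of reach. The microscope then blurs that a little further. Your beads are smaller objects, so they give smaller spots, and reading near 55 nm shows that the STED is working well. Since the spots separate easily, more depletion power would mostly cost you signal and add bleaching.

I'd keep your current settings and put the effort into counting consistently:

- Use pixels of about 20 to 25 nm, and hold laser powers, dwell time and gating constant across conditions.
- Image the same plane in every cell, usually the bottom membrane. Standard 2D STED doesn't improve axial resolution, so a shift in focus changes which spots you include.
- In Fiji, apply a Gaussian blur with a sigma of about one pixel, then run Find Maxima within each cell outline. If the background is uneven, a Laplacian of Gaussian detector, such as TrackMate's with the diameter set near 0.09 µm, copes better.
- Choose the detection threshold so that a negative control gives almost no spots, check it against a few regions counted by hand, and then leave it fixed.
- Record the area you analyze and report spots per square micrometer alongside spots per cell, because a more spread cell can have more spots at the same density.

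For comparisons, stain the conditions side by side, and aim for around 10 to 20 cells per condition in each of three independent experiments, treating the experiment as the replicate. Pick cells using another channel or transmitted light so that you don't favor the bright ones.

When you write it up, call them caveolin1 spots or puncta, since some may be smaller caveolin assemblies or tight clusters of caveolae. With that wording, you can go ahead and count the images you already have.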